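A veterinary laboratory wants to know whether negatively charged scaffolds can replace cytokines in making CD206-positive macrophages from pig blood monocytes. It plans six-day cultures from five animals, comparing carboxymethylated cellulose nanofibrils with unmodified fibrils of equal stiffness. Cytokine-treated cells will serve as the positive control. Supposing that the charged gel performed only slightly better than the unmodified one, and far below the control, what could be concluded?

Notice that the question concerns a whole class of materials, while the experiment tests a single member. A weak result extends to the class only if the property defining it is what governs the response. Where members differ in other ways, an untested one may succeed.

The class here is charged scaffolds, and its sole representative carries carboxylate. The laboratory could conclude that this gel is a poor substitute for cytokines. To dismiss all charged gels would risk discarding a useful method.

Human monocytes show why. In cellulose gels of like stiffness and substitution, about a quarter become CD206-positive with sulfate, two fifths with carboxylate and four fifths with phosphate. As the mechanism is unknown, this is grounds only for suspecting a similar preference in pigs.

The deciding experiment adds a phosphorylated gel for each animal, with storage moduli matched at 37°C. A clear gain over carboxylate would show that the anion matters in this species also. Begin with 0.5% phosphorylated fibrils and keep them almost undiluted, using one volume of 10× PBS per 19 of gel and one volume of concentrated cells per 20 of the mixture.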